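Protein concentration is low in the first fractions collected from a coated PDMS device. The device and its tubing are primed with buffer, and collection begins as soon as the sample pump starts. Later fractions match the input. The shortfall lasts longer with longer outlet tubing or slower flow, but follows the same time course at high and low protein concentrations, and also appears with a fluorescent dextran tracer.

Your first fractions are being diluted by the priming buffer in the device and tubing, which is normal. Longer tubing holds more buffer, and slower flow takes longer to displace it. The matching dextran behaviour and independence from protein concentration argue against adsorption, so there's no reason to change the coating.

Add up the volumes of the inlet tubing, device, fittings and outlet tubing, then send about three times that volume to waste before collecting. You need more than one volume because fluid near the walls lags behind. For example, a 50 µL system at 10 µL/min needs roughly 15 minutes. Your dextran curve gives the actual cutoff, so start once it reaches its plateau.

If sample is scarce, use shorter or narrower tubing, since halving the bore quarters its volume. If timing matters, keep all the fractions and subtract the time at which dextran reaches half its plateau as an approximate transit delay.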